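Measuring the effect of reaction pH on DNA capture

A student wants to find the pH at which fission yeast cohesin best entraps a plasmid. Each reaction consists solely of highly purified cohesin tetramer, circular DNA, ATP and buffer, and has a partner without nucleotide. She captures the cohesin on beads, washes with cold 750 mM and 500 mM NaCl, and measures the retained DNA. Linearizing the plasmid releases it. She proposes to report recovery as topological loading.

Before interpreting such an assay, consider what could hold a DNA circle through the washes. When cohesin and its loader are combined with hydrolysis blocked, they accumulate in an intermediate that encloses DNA between the loader and Smc3. This state mimics completed loading both in cold salt and on linearization. Such reactions need an hour at 32°C in high salt to clear it before DNA is counted.

The student's reactions contain no loader, so that enclosure cannot form. Her usual cold washes and linearization control are appropriate, and there is no reason to add a warm incubation.

At each pH, she should divide recovered DNA by input, allowing for the fraction of each sample run on the gel, and subtract the matching no-nucleotide value. She should use identical wash buffers throughout and confirm similar cohesin recovery, so that differences in capture are not read as differences in loading. Because cohesin loads inefficiently on its own, independent repeats are useful for separating signal from background. She can then plot loading against pH as proposed.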